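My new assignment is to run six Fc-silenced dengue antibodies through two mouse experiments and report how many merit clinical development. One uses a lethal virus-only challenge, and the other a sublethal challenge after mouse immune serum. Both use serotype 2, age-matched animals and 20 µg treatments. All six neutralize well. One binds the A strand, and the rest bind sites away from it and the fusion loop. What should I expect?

The second experiment adds an opposing party, and it comes from a different species than our patients. A pass rate earned against one kind of opposition needn't hold against another, because different strengths may be called for.

With virus alone, I expect most or all to protect, which will hardly separate them. With mouse serum, they probably also have to displace enhancing antibodies, and perhaps only the A-strand binder will protect fully. I'd be tempted to report one in six, and that could be an undercount. Antibodies can lose against mouse serum and still rescue mice given human serum. I can't say how many of mine would, since the evidence is scant and human serum may merely be gentler.

I'll add sera from two people recovered from primary infections with other serotypes. For a forecast, I'll measure suppression of each serum's peak enhancement on K562 cells, which beats neutralization or avidity when epitopes differ. Relative infection below roughly 0.5 at 1,000 ng/mL will suggest protection. Then I'll pilot the serum doses, test all six with controls, and report the number that protect against human serum.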